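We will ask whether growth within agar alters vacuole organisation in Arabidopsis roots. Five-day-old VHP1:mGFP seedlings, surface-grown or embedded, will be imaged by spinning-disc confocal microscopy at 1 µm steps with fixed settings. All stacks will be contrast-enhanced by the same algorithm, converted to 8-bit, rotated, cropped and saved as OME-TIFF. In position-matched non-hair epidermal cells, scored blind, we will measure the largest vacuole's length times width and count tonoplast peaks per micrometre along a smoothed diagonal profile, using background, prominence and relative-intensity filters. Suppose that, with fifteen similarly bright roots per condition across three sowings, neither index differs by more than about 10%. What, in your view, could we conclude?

Let's ask whether anything could hide a real difference. Contrast enhancement, 8-bit conversion and rotation all alter pixels, and an identical algorithm can treat dim and bright stacks differently. Here, though, the roots are similarly bright, so the scaling should be similar. Tonoplast peaks stand well above an 8-bit intensity step, and rotation blurs by about a pixel, which our smoothing would largely do anyway. To conceal a 30% change, processing would have to erase roughly a quarter of the crossings in just one group. That is unlikely, and length times width hardly depends on faint peaks.

Could embedding itself degrade the image? Agar is optically close to water, we're imaging the outermost cells, and comparable brightness argues against much extra loss. Any remaining blur would also have to cancel the biological change in two different measurements.

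We can reasonably conclude that growth within agar has no large effect on largest-vacuole size or tonoplast crossing density in these cells at five days. We should report confidence intervals across roots, since those set how large a change we exclude. The conclusion covers organisation resolvable by confocal microscopy, leaving finer folds, dynamics and other cell types untested.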